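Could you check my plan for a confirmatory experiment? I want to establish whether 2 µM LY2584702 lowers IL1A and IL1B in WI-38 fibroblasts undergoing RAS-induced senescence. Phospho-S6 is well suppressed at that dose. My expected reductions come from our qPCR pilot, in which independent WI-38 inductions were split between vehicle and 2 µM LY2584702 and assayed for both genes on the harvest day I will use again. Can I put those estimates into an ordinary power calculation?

Yes, use your pilot estimates in a standard paired calculation. Expectations for this drug become inflated when they are borrowed from S6K knockdown or mTOR inhibition on the strength of a phospho-S6 blot, because that marker does not track the cytokine response. Your estimates come from the same compound, dose, cells and transcripts, so they already reflect how weakly or strongly the drug acts. They need no further discount on that account.

For each gene, take δ as the mean paired ΔCt difference and s as the standard deviation of those differences. If you recorded a fractional reduction r, convert it with δ = −log2(1 − r). About 9.5(s/δ)² + 3 independent inductions will give 80% power at two-sided α = 0.025. For example, if s equals δ, prepare 13. Use the larger of the two genes' requirements, with the usual margin for uncertainty in a pilot.

Split each new induction as before, include your positive controls, and check phospho-S6, phospho-4EBP1 and growth arrest. Then run paired t-tests on the new ΔCt values and report confidence intervals.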